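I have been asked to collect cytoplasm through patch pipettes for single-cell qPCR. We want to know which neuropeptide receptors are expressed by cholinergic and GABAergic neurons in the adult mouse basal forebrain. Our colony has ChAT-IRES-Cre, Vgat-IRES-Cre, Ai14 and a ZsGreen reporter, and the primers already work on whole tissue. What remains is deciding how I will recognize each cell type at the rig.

Each tube gets its identity from fluorescence, so I need to know what fluorescence means. Breeding to a reporter marks Cre expression from any age, permanently. Injecting an adult with Cre-dependent AAV reports only subsequent activity.

For cholinergic cells, the Ai14 cross should do. I can expect nearly all labeled cells to be cholinergic, comparable to the roughly 90% or better from virus.

The Vgat cross, however, can also mark most cholinergic neurons here, putting their transcripts into my GABAergic tubes. I will instead inject about 30 nl of AAV10-hSyn-DIO-mCherry into eight-week-old Vgat-IRES-Cre mice and harvest four weeks later. Partial coverage is fine for picking single cells.

Labs report mixed results, so I will stain both preparations for ChAT first. Within my sampling region, double-labeled cells divided by fluorescent cells should reach 95% for the ChAT line and be near zero for Vgat, which also needs Vgat in situ hybridization. I will drop crossed mice with obvious off-target expression and confirm that injected Cre-negative littermates stay dark.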